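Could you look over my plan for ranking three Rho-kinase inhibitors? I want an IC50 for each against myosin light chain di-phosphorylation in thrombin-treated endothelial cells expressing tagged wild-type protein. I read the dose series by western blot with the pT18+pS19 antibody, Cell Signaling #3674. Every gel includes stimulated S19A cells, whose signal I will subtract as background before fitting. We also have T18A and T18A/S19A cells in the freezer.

Use T18A/S19A as your blank instead. On westerns, #3674 detects S19A phosphorylated at T18 alone, so stimulated wild type and S19A should both give bands, while T18A and the double mutant should not. Subtracting S19A would remove real signal, exaggerate inhibition and potentially distort your IC50 values.

Before fitting, run the four constructs with and without thrombin, including a vector lane to locate endogenous light chain. Then separate those lysates on Phos-tag gels and probe parallel blots with #3674 and a total light chain antibody. Confirm that reactive S19A migrates with the singly phosphorylated form of identically tagged wild type.

Run your dose series the same way. On the total light chain blot, divide the top band's density by the sum of the zero-, one- and two-phosphate bands, and fit that fraction against inhibitor concentration.

Apparent di-phospho specificity in untransfected lysates or immunofluorescence does not qualify a mutant as a western blank. Test each construct in the assay you will use. This cross-reaction is known from porcine aortic endothelial cells, and its strength in yours needs measuring.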